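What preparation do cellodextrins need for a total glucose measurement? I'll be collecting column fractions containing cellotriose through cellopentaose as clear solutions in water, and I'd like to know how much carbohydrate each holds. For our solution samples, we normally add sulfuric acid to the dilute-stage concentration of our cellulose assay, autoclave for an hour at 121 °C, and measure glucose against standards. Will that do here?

Yes, your normal procedure will do. The case that needs extra preparation is a solid cellulose that fails to dissolve completely during the assay. At least one batch of Emcocel HD90 behaves that way after a one-hour swell in 72% acid. Part of its glucan stays in the pellet and never reaches the detector, and milling plus a four-hour swell improves recovery. Your cellodextrins are already in solution, so there are no particles to mill or swell and no solid to be left behind.

Take replicate aliquots of known volume and carefully bring them to your usual acid concentration, counting the water in the sample as part of the dilution. Autoclave for the hour at 121 °C and measure glucose against your standards. Multiply the concentration by the final hydrolysate volume to get the glucose mass, then scale from the aliquot to the whole fraction. Report that as glucose equivalents, or multiply by 0.90 if you want the conventional glucan equivalent. Run the fractions as you planned.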